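A polymer chemist naturally assumes that polymer remaining in well-washed cellulose is grafted to it. But crosslinked particles become trapped as dissolved cellulose precipitates, and no washing extracts them. They inflate the grafting estimate unless removed beforehand.

A hydroponic grower likewise assumes that manganese lost from solution has entered the plants. Much goes elsewhere, possibly into precipitates, even with acidity carefully controlled. Both workers equate a total with one part of it, and routine care leaves the error intact.

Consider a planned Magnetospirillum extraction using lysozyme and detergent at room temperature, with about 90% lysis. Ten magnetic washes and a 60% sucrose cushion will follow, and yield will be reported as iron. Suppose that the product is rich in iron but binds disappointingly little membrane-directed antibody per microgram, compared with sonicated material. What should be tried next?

The yield rests on everything retained being product, so anything that purifies alongside it raises the figure. Whole cells would resemble the trapped particles, and their iron the misassigned manganese. An inferior extraction would then seem to give plentiful but defective magnetosomes. Unlike crosslinked particles, however, this contaminant can be broken open to release product.

Further washing alone is unpromising, because unlysed cells are magnetic and can also penetrate the cushion. As magnetite may be only 25–45% of their iron, 90% lysis could exaggerate free magnetosomes by an estimated 25–45%. Sonicate an aliquot cold, in pulses, for 20 minutes, and rewash it beside an unsonicated control. If it loses more iron and microscopy shows cells disappearing, treat the whole batch likewise and remeasure.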